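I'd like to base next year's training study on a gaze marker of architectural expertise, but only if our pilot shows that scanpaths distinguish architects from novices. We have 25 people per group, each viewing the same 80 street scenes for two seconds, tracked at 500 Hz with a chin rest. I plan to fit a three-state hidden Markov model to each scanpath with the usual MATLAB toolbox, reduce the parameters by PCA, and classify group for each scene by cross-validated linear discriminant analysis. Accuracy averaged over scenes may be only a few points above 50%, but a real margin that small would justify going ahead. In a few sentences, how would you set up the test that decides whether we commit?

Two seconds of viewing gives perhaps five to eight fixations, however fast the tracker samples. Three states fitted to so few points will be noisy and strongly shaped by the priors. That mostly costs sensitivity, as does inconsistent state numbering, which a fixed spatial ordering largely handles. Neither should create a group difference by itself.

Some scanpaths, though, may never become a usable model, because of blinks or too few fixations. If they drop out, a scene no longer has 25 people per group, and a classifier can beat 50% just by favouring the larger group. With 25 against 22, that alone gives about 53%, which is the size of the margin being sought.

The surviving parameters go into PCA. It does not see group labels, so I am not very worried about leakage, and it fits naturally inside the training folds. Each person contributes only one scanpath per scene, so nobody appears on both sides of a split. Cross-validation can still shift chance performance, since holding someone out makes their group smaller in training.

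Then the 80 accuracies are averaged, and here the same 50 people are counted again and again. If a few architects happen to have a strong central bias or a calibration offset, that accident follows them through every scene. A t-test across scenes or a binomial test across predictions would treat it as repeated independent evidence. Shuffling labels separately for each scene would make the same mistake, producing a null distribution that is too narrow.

Shuffling whole participants fixes that, but it treats the fitted parameters as given. Would the same recordings produce the same parameters twice? Fitting starts from random values, and so few fixations can support many different three-state solutions. Another seed could therefore change the accuracy, and no shuffling of labels on fixed fits would show it.

Averaging 80 scenes will damp this variation, but a shift of a point or two could decide a margin this small. I cannot calculate how much will remain, so it is a risk that only refitting can measure.

I would choose at least ten seeds in advance, refit every model under each, and use cross-validated accuracy averaged over scenes and seeds as the statistic. Shuffle the 50 participant labels about 2,000 times, carrying each shuffle across all scenes and seeds and rerunning the classification. Report every seed's own accuracy and p-value too. Commit only if the pooled accuracy exceeds the 95th percentile of its shuffled counterparts and the seeds broadly agree. I am confident this guards against committing on a fortunate initialization, though much less sure that 50 people can reveal so small a margin.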